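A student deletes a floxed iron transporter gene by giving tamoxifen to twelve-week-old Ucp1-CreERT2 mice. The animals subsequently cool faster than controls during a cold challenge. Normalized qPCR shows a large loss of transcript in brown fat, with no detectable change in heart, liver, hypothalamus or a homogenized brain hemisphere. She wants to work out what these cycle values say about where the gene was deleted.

Start with what enters the tube. Suppose a sample normally contains N target transcripts, and the cells that will recombine supply a fraction f. Complete loss in those cells leaves N(1 − f). Ideal PCR doubles the product each cycle, so reaching the same threshold takes d extra cycles, where N(1 − f) × 2^d = N. Therefore d = −log2(1 − f).

For f = 0.9, the delay is about 3.3 cycles. For f = 0.01, it is about 0.015 cycles, far below ordinary replicate scatter. A structure left out of the tube produces no delay at all. Adding plausible organs therefore cannot establish exclusivity, and even genomic PCR only tests what was collected.

This matters because Ucp1-CreERT2, although highly selective, can recombine in a small fraction of choroid plexus cells. Her hemisphere would dilute any loss there, and her hypothalamus does not test it. She needs a signal visible in individual cells before choosing samples, which leads to this procedure.

1. Cross the exact driver to Rosa26-tdTomato, matching age, tamoxifen schedule and housing temperature. Use Cre-negative animals to judge background and uninduced carriers to judge leakiness.
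2. Scan organs broadly with a fluorescence stereomicroscope, then identify labeled cells in sections, including ventricles with intact plexus.
3. Raise f by dissecting each positive site separately, and test for the recombined transporter allele. Alternatively, probe the deleted exon in situ. Fluorescence alone is insufficient because loci recombine with different ease.
4. Measure the transcript in white fat after cold exposure. Browning activates Ucp1, but deletion requires Cre and tamoxifen together.
5. If the transporter could affect body temperature from an additional site, confirm with another driver or local deletion.

Until then, she should report only the tissues measured and name the choroid plexus as a known reporter site she did not examine separately. Support for that site is sparse and qualitative, so step 3 must decide whether her gene is affected.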